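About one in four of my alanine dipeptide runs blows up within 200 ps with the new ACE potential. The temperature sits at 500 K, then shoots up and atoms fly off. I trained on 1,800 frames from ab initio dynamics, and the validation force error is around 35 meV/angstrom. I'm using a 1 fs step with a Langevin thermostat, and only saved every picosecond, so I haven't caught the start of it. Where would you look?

I'd look for a hole in the potential, usually a close contact or stretched bond your training never sampled. Validation frames from the same dynamics won't expose it.

Restart from the last good frame, with several seeds if needed, saving every step. Check the first abnormal geometries against DFT. If ACE plunges while DFT rises, add 50 to 100 frames from the onset, include a repulsive core and refit. When refitting, fix the one-body terms to isolated-atom energies, since subtracting the training mean can make stretched bonds too cheap. That alone may not stop the blowups. Repeat at 600 to 700 K to flush out other holes, strengthening the smoothness regularization if they persist.

The timestep is less likely, but compare short runs without the thermostat at 1 and 0.5 fs. Drift that largely disappears at 0.5 implicates the step. If it persists, check that the potential goes smoothly to zero at the cutoff.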